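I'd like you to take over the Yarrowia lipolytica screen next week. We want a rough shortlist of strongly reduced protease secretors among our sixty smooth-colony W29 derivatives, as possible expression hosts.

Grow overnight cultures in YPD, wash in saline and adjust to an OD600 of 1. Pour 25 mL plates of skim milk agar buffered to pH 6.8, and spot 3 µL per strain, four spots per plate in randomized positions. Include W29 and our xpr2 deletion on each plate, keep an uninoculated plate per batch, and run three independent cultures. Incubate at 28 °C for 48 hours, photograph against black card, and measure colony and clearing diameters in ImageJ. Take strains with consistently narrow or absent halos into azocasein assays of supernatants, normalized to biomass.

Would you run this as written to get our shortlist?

My first question is whether these plates will show the right protease. Yarrowia switches between an acid protease and the alkaline protease encoded by XPR2 according to ambient pH. Buffering at 6.8 favours the alkaline enzyme, which is usually the main nuisance in an expression host. It also limits the chance that secreted organic acids will change the milk's opacity. The acid protease will go largely untested, but that matters mainly for later production at low pH.

Next I wonder whether nutrients could suppress the signal or carryover could fake it. Washing removes residual YPD and enzyme from the overnight cultures, while milk supplies protein and this yeast does not use its lactose. More directly, W29 and the xpr2 deletion on every plate will show whether 48 hours gives a usable difference, and the uninoculated plate will reveal any spontaneous clearing.

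A slow grower could produce a small halo despite secreting normally per cell. However, the inocula are matched, colony diameters are recorded, and the azocasein assay is normalized to biomass, so such strains should be recognized before anyone adopts them. Filamentous spreading could distort optical density or cover a halo, but these are smooth-colony derivatives of one background, which makes a large distortion unlikely. Halo size is also a compressed measure of activity, so modest reductions may be missed, although you only want strong ones.

Finally, I consider the layout. Four small spots on a standard plate should leave room between halos, and the fixed pouring volume keeps agar depth comparable. With two positions taken by controls, sixty strains need thirty plates per round, or ninety overall, which is manageable.

I would run this as written. I am fairly confident that it will give you a useful rough shortlist, because the conditions suit the enzyme and the controls bracket the response. The main remaining risk is that a few poor growers slip through, and your planned supernatant assays already address that.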